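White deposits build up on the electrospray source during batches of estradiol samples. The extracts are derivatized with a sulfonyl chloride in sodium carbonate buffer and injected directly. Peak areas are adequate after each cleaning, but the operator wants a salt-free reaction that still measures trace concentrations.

Most people reach for DMAP, but expect it to cost about a third of the product with dansyl chloride and over half with pyridine-3-sulfonyl chloride. An internal standard cannot restore that signal. Instead, add enough quinuclidine free base in acetonitrile to neutralize all HCl, starting at 60 °C for 15 minutes. It should match carbonate. Evidence is limited, so compare absolute product areas against a carbonate reaction with equal estradiol, desalting both identically. Choose the base for each reagent, since DMAP does work with the activated aryl fluoride MPDNP-F.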